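At 10 µM, the Notch inhibitor DAPT can also reduce the calcium entering endothelial cells when the channel Piezo1 is chemically activated. How it does so is unknown, but attributing every diminished response to Notch risks overstating that pathway.

Potassium iodide, given repeatedly to Arabidopsis buds to scavenge hydrogen peroxide, also raises the petals' superoxide signal, again without a known mechanism. Either change might alter cell shape. Each reagent is known for one job and does two.

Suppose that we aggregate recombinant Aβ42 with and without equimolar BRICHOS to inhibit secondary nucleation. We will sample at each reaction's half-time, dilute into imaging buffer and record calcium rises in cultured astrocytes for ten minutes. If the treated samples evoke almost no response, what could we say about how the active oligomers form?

The inference would hang on one reagent's reputation for specificity, and any unadvertised effect on the response would pass for the advertised one. Secondary nucleation stands where Notch and peroxide stood, and oligomer potency is the unwatched second variable. Lowering it would make primary products appear fibril-derived.

In synthetic vesicle assays, BRICHOS neutralises the strongest, mainly primary oligomers and only partly reduces the secondary ones. Suspect the same in astrocytes when suppression outruns the kinetic effect, although it needs checking there. Record the origin as unresolved until these tests agree:

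1. Sample from early lag to plateau, using parallel vesicle assays to separate strong and weak populations. Activity well ahead of fibril mass suggests primary formation.
2. Add about 2% fibril seeds. Secondary products should dominate once the lag is bypassed.
3. Try an unrelated secondary-nucleation inhibitor, which should spare primary products.
4. Add BRICHOS to preformed aggregates just before application. Lost activity would point to an action after formation.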